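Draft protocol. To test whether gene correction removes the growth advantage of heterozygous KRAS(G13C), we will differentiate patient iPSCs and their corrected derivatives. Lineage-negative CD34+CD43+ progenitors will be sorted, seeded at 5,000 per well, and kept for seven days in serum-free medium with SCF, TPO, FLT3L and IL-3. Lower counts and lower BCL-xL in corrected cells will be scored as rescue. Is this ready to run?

Comments. Unequal differentiation efficiency is the obvious concern, but seeding equal numbers of sorted cells deals with it.

I am less comfortable with judging both genotypes under one level of stimulation. A mutation can move the conditions in which a cell does best, so a single test point may misrepresent it. Pseudomonas mutants, for instance, can seem to have lost indole's protection against an antibiotic when they merely need a different indole dose.

Here the ingredient matters, so think beyond dose. KRAS(G13C) progenitors can divide more and die less than wild type in SCF plus FLT3L, but give smaller yields when IL-3 is present. Your corrected cells could therefore outgrow the mutants, and a successful repair would be scored as a failure. Not every laboratory finds the same pattern, so check it before fixing the criterion:

1. Run SCF plus FLT3L, with and without IL-3, beside the full cocktail.
2. Count viable cells with beads over independent differentiations, and ask whether IL-3 brings the mutant-to-corrected ratio below one.
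3. Measure EdU and Annexin V/7-AAD, retaining dying cells in the death analysis. Higher BCL-xL among remaining cells is not evidence that fewer died.
4. If mutants cycle and survive better in the lean medium, score rescue there.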